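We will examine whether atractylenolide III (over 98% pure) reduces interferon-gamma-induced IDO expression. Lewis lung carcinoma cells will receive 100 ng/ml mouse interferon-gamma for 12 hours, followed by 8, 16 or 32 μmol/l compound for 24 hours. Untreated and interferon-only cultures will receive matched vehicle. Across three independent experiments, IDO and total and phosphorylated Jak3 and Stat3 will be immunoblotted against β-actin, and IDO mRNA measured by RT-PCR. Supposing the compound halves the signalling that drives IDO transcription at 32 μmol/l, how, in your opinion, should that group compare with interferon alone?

The IDO you finally measure comes from two periods. For 12 hours, both groups make transcript and protein at the same rate. The compound then reduces new transcription, while existing mRNA keeps being translated until it decays and existing protein stays until it is degraded. Could that head start conceal the effect? With an mRNA half-life of roughly several hours, 24 hours allows the transcript to approach its new level. Even for completely stable protein, a rough calculation with continued stimulation gives 12 hours at full output plus 24 at half, or two-thirds of the control amount. The lag in mRNA decay would raise that somewhat, and protein turnover would lower it. Carryover therefore softens the decrease but is unlikely to erase it.

At harvest, any dead, detached cells are left behind, and the rest supply your RNA and protein. Toxicity could in principle mimic inhibition, but losing cells removes actin along with IDO, so equal loading and normalisation largely cancel it. The survivors would have to be sick enough to lose inducible expression selectively. Atractylenolide III is generally only weakly cytotoxic, and injury on that scale is unlikely at 32 μmol/l for 24 hours, even with interferon. A parallel viability reading would document this, and steady total Jak3 and Stat3 would support it.

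Given your supposition, I would expect the 32 μmol/l group to show clearly less IDO than interferon alone, while remaining above untreated cells. IDO mRNA should fall to roughly half of the induced level, provided the PCR is read before its plateau, and protein to roughly half to three-quarters. Insofar as Jak3 and Stat3 carry that signal, their phosphorylated-to-total ratios should also be about halved, with the totals and β-actin little changed.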